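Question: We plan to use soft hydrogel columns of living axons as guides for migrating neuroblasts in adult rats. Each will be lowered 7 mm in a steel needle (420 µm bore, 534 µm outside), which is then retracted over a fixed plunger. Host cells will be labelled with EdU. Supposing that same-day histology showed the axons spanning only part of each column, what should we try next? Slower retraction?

Best answer: Think about the earlier part of the procedure, when a loaded tube is moving mouth first through a yielding solid. Some of that solid tends to go up the tube instead of around it, and a delicate load with a stop behind it gets shortened.

Your stop is the plunger, and the intruder is brain, which can enter even a bore as fine as yours. The axons could therefore be compacted before retraction starts. Slowing the release wouldn't help, and neuroblasts that later stalled halfway might simply have run out of guide.

Try a breakaway sheath. It needs validating for your columns, so repeat your same-day histology with it. Close some snug polyurethane tubing (559 µm inside) with a bag sealer, trim the seal to 0.5 mm, and make three cuts through it parallel to the tubing, to vent air and let it tear. Rehearse in gel, then fit a sterile one over the loaded needle. Lower through opened dura, clamp the needle at depth, and tug the sheath upward until the tip breaks through. Only then retract over the stationary plunger.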